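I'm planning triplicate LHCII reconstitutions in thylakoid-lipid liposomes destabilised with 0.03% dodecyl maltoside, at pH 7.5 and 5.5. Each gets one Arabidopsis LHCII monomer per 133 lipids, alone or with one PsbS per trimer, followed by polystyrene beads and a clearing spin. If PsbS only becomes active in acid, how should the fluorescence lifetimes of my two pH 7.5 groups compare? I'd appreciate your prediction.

At pH 7.5, an acid-activated PsbS should be idle, so any difference between your groups would have to come from its physical presence or its effect on reconstitution.

The obvious candidate is crowding, since LHCII quenches itself when it clusters and you are adding protein to a fixed amount of lipid. You have about 400 lipids per trimer, which provide roughly 130 nm² of bilayer. A trimer occupies roughly 40 nm² and a PsbS monomer perhaps 7 nm², so protein coverage rises from about 24% to 27%. The number of trimers per unit area barely changes, and PsbS brings essentially no pigment. Substantial extra quenching would require it to actively gather LHCII into clusters, because the space it takes up is too small to do much.

PsbS could also change how much LHCII is incorporated or lost in the clearing spin. That would matter if it appreciably shifted the final LHCII-to-lipid ratio, but with identical LHCII and lipid inputs and this modest addition, I would expect a small effect. Comparing chlorophyll and lipid recovery in the supernatants would confirm that.

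I predict that your two pH 7.5 groups will have about the same mean lifetime, with any slight shortening by PsbS comparable to the variation between preparations. Both will probably fall below the roughly 3.5–4 ns of LHCII in detergent, perhaps to 2–3 ns, because of ordinary LHCII contacts in the membrane. The PsbS-specific shortening should appear at pH 5.5, relative to LHCII alone at that pH.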